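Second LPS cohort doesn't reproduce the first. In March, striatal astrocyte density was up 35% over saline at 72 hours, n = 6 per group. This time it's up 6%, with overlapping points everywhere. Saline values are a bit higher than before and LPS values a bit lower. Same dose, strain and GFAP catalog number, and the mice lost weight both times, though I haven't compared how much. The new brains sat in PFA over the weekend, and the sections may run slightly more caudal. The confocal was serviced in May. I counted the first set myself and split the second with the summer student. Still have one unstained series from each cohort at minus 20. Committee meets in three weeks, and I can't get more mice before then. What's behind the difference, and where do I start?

My best bet is a counting and sampling difference, on top of a first estimate that ran high by chance. Striatal GFAP is faint at baseline, so counts depend heavily on what you call a cell.

Start by recounting both cohorts' existing images yourself, blinded and at matched atlas levels, and compare percentage weight loss. I'd suspect these causes, in order:

1. The counters used different thresholds. Check your counts against the student's, especially if you divided the groups unevenly, and agree on one rule.
2. Caudal fields caught GFAP-rich globus pallidus, raising the saline values. Outline striatum only.
3. Longer fixation or the service changed the signal, although either should push both groups the same way. Restain the spare series together and image them in one session, after testing citrate retrieval (pH 6, 80°C, 30 minutes) on a section from each.
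4. The LPS was weaker. Smaller weight loss would support this, so check the lot and storage.

Add SOX9 and Iba1 to that restain, since LPS more likely changes GFAP expression than astrocyte number, and Iba1 gives a separate inflammation readout.

If March shrinks on recounting, the original scoring inflated it. If the new effect grows, the problem was technical. If the gap survives, show the committee both cohorts with confidence intervals and propose a third, powered for a smaller effect.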